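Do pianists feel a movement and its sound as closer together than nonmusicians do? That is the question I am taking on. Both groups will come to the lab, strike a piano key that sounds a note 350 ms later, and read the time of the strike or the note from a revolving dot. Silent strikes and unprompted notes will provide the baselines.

First I'll plot each player's answers, trimming nothing, and see whether more sit at the unrequested event than equally far the other way. Averages would conceal that: 3% wrong-event answers here would resemble about 10 ms of perceptual attraction. The issue is established for online keypress tasks with mixed delays, so in our lab it is something to check.

Then I'll compare, for each player, a model of occasional swapped answers against causal-inference binding. I'll show the group difference twice, once with everybody and once without those whom swaps describe best.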